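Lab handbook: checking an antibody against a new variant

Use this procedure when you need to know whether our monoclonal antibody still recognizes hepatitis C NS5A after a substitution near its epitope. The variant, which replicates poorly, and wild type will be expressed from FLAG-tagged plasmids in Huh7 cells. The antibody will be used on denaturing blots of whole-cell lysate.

Plasmids can mislead when the question is where NS5A sits during replication. Such results differ among labs and need checking in replicating cells beside equally impaired, unrelated mutants. Here the whole cell is dissolved and the protein denatured, so its former position cannot affect the answer. Plasmid expression is sufficient.

1. Transfect variant, wild type and empty vector in parallel. The empty vector reveals background bands.
2. Lyse the cells directly in SDS sample buffer and heat them. This recovers protein from all compartments.
3. Run a dilution series of each lysate on duplicate gels. Dilutions keep saturation from hiding weaker binding.
4. Probe one blot with the monoclonal and the other with anti-FLAG. The tag measures NS5A independently of the epitope in question.
5. Divide the monoclonal signal by the FLAG signal within the linear range. This separates poor recognition from poor expression.
6. Compare the two ratios, since wild type defines normal binding. If they agree, approve the antibody for blotting this variant.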